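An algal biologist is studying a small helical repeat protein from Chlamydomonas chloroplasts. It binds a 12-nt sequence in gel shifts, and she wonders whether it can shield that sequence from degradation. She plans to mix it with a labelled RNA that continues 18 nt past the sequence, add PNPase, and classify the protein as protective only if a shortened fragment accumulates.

An empty lane could wrongly label this protein nonprotective. A fragment requires both binding and withstanding an enzyme already moving along the tail, and PNPase may dislodge a true binder. Removing the tail lets the protein block loading instead.

She should therefore leave 0–1 nt after the site and calculate survival as full-length signal with protein and PNPase divided by that with protein alone, alongside BSA and nonbinding RNA controls. Mapping needs a separate tailed RNA and an enzyme such as Dis3. Evidence is sparse and mixed, so she should compare both RNAs with PNPase.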